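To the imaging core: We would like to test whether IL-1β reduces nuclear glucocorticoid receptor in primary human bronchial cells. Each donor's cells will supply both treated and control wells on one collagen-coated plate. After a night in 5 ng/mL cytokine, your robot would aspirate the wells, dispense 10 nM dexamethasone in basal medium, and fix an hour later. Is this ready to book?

Reply: Donor variation would be most people's concern, but every donor serves as their own control.

What I notice is that the agent under test is gone by the time you provoke the response. A change built up over many hours may still depend on continued stimulation, in which case taking the stimulus away hides it.

Our aspiration step would do that to your IL-1β. If primary cells need it present, you would underestimate inhibition, and could spend scarce donor material concluding that there is none.

In a lung epithelial line, overnight IL-1β cuts dexamethasone-driven nuclear receptor by roughly 30%, but only if it also accompanies the steroid. Either exposure alone has no clear effect, for reasons unknown. Your cells may differ, so please pilot this before booking. Supply two challenge reservoirs, both with 10 nM dexamethasone and one also with 5 ng/mL IL-1β. We will dispense each onto pretreated and untreated wells, alongside vehicle and cytokine-only controls. If your cells share the requirement, only the wells exposed in both phases should fall clearly, and that is the schedule to book.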